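Evidence that a process is under way can exaggerate how much it accomplishes.

Worms lacking the gene rskn-1 show extra activated MPK-1, a signalling enzyme, in one bend of the gonad. Yet crosses show that their eggs grow as though signalling were weakened, possibly because the missing protein helps to relay the message.

In fruit flies, cones of actin travel along sperm bundles to separate the cells. Mutant cones can move normally without wrapping each sperm in membrane, so watching them misses failed bundles. Both observations stop short of the step that fails.

Exercise

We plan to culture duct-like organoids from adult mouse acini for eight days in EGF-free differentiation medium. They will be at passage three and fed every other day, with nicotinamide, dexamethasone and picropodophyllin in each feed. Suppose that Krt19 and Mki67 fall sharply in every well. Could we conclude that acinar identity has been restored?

Solution

These readings also precede the desired outcome, so they can look right when a later step fails. Falling Krt19 and Mki67 correspond to the activated enzyme and moving cones, and digestive enzyme expression to egg growth and wrapped sperm. We could conclude only that the cells are less ductal and less proliferative. Claiming restoration would overstate their recovery.

No analogy reveals the actual obstacle. Dexamethasone and picropodophyllin start redifferentiation but impede maturation after day 4, by an unresolved mechanism. Continuous treatment lowers both markers while dampening the late induction of Amylase and Cpa1. Use 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2 only. Change completely to medium lacking both on days 4 and 6, and judge recovery by Amylase and Cpa1 on day 8.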